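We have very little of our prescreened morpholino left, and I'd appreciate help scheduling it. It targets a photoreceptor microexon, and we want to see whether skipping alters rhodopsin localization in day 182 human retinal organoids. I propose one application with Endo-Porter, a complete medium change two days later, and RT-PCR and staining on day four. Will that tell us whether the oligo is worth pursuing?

It could wrongly tell you to give up, or encourage a toxic dose. At this age, skipping can take four weeks to build. Order enough oligo to give 10 µM with 6 µM Endo-Porter weekly for four weeks, then do the RT-PCR and staining. Include age-matched organoids on control morpholino, and watch lactate dehydrogenase release relative to untreated ones.

The slow rise occurs even after one dose, although it is established only for one PROM1 exon 4 oligo in one line. Its cause is unsettled. Morpholino might persist in nondividing cells while penetration, endosomal escape and mRNA replacement proceed slowly, but that explanation is untested. Cells might instead keep absorbing oligo from the medium.

The difference matters for your medium change, which could halt the rise if continued uptake is responsible. It doesn't alter my recommendation, since weekly dosing suits either explanation. To economize later, compare it with one dose washed out at 48 hours, sampling replicates at weeks 1 and 4. For this run, give all four doses and decide at week 4.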